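A pulldown of the immune sensor RIG-I is supposed to recover the viral RNA it has caught. But a mutant that cannot let go of host RNA brings down more RNA, with hardly any immune-stimulating activity. Host RNA has probably taken up the available protein. You see, a fully loaded carrier may be carrying the wrong thing.

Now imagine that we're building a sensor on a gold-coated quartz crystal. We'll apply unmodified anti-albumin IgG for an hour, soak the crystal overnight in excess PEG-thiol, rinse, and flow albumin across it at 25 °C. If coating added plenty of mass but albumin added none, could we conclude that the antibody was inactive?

We have offered one surface to two occupants, and the abundant, tenacious one tends to prevail. Our gold stands in for RIG-I, and thiol for host RNA. That reassuring mass could be mostly PEG, and we might discard perfectly active antibody.

On citrate gold nanoparticles, antibody adsorbed first can be undetectable after overnight backfilling and washing, probably pushed off by thiol. With a sulfur-ended linker, about half stays. Labs disagree about the loss, and flat gold needs its own test. So react some IgG overnight with orthopyridyl disulfide-PEG-succinimidyl valerate, 2.5 linkers per antibody, at pH 8.6 in the cold. Prepare crystals both ways, and probe separate ones with anti-IgG before and after backfilling. If the antibody is being displaced, the linked version should keep more of its signal.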